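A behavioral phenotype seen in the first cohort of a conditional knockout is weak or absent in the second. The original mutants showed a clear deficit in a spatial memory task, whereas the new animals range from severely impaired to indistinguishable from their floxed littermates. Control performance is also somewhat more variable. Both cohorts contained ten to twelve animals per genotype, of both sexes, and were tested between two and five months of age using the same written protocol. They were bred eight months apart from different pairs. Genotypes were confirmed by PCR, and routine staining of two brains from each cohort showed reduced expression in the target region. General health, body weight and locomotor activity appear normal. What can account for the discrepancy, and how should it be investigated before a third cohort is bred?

The likeliest cause is variable recombination, given mutants ranging from normal to severely impaired. Two brains per cohort cannot exclude it. Quantify deletion blind in every available brain and plot it against performance. Count negative cells by subfield, ideally with fluorescent in situ hybridization, since chromogenic staining can hide substantial mosaic loss. Include mutants that performed normally, as their remaining cells may suffice for the task. Also test ear DNA for the recombined allele, since germline deletion can escape routine genotyping and affect controls. Check which parent carried Cre.

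Next, plot scores by age, sex, litter and tester. Two to five months is a wide window if deletion is progressive, and noisier controls suggest changed testing conditions or genetic background.

Finally, small cohorts often overestimate effects, so test the genotype by cohort interaction before concluding that they differ.

Power any third cohort for a smaller effect, using several breeding pairs, a consistent Cre parent, a narrow age range, blind testing and Cre-only controls.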